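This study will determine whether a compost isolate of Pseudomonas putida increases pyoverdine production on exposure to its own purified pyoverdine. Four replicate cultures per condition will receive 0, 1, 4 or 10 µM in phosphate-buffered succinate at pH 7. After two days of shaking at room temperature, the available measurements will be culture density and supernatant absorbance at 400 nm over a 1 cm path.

The primary analysis will use cultures given 2 µM ferrous sulfate, freshly dissolved, filtered and added after the pyoverdine to allow binding ahead of precipitation. No chelator will be included, since this salt alone can maintain repression throughout the incubation.

The outcome will be net synthesis in µM, defined as (A400/0.019) − dose. Each dose will be compared with the zero-dose group for the same salt.

Cultures given 2 µM ferric chloride will form a secondary series and will never be pooled with the first. Their controls are expected to be iron-limited and highly productive, so iron delivery by added pyoverdine can reverse the apparent effect. A decrease there will not count against induction.

Because the design rests on a single strain's behavior, the analysis will proceed only if ferrous controls grow with negligible synthesis. Failing that, we will repeat at the lowest repressing iron concentration. A response at 1 µM will count against sequestration only if 1 µM iron alone also represses. We will draw no conclusion about iron speciation or receptor involvement.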